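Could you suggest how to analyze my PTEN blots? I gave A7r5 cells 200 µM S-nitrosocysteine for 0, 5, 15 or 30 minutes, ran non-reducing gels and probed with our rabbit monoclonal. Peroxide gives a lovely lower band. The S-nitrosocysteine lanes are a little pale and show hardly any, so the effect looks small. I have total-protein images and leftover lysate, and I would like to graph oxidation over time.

Pale lanes can arise when S-nitrosocysteine oxidizes PTEN into a form your antibody scarcely sees. Oxidized/(oxidized + reduced) then underestimates oxidation, however good peroxide looks.

Instead, normalize the reduced band to total protein, call that R, and graph **100 × (1 − R_time/R_untreated)**.

This behavior is documented for only one antibody, so confirm it. Remove any excess alkylator, split each lysate, and give vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C in darkness. Quench with 100 mM maleimide and reblot. Recovery with only DTT supports a disulfide, assuming your ascorbate works on a known S-nitrosothiol.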